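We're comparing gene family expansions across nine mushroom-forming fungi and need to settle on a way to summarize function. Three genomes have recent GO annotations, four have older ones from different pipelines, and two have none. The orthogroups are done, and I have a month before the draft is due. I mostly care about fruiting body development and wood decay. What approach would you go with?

I'd reannotate all nine proteomes with one pipeline and summarize function per orthogroup, using GO for the overview and specialist annotations for your two main interests. Mixing the existing annotations would make pipeline differences look like biology, and rerunning takes only a few days on a server.

1. In week one, run InterProScan with GO output on the same proteins you used for the orthogroups, adding eggNOG-mapper for descriptions. Check BUSCO scores and flag transposon families, since duplicated haplotypes and repeats commonly produce false expansions. Assign a term to an orthogroup when about half its members carry it.
2. In week two, annotate wood decay genes with dbCAN, keeping calls supported by at least two methods, because GO separates these enzymes poorly. Focus on AA2 peroxidases, AA1 laccases, AA9 monooxygenases, GH6 and GH7, grouped by substrate. Check catalytic residues before calling an AA2 protein ligninolytic.
3. That same week, build a fruiting list from published Coprinopsis cinerea and Schizophyllum commune expression and mutant studies, and map it to your orthogroups. GO covers mushroom development thinly, so include hydrophobins, lectins, F-box proteins, cell wall enzymes and regulators such as wc-2, hom2 and fst4. Fix the list before looking at the expansion results.
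4. In week three, run CAFE 5 with an ultrametric species tree, analyzing families with over 100 copies in any species separately. Test expanded families for enrichment using Fisher's exact test with FDR correction. Count each orthogroup once, and use only the families tested as background.
5. Keep week four for writing and for gene trees of your headline families.

If computing is the bottleneck, eggNOG-mapper plus dbCAN is a defensible shortcut. If you can't get a reliable dated tree, report copy numbers descriptively.

For the main figure, I'd put a copy number heatmap beside the species tree, labeled by decay type. Keep unannotated expansions in the results too, as many fruiting genes have no known function.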